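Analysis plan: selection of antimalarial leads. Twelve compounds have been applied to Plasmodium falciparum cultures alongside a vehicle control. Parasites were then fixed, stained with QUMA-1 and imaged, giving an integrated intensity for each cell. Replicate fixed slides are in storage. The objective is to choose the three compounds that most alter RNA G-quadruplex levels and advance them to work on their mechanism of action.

Compounds will be ranked only on RNase-sensitive, DNase-resistant fluorescence. Although QUMA-1 is RNA-selective in human cells, limited evidence indicates that much of its signal in fixed parasites comes from nuclear DNA. Ranking on total intensity could therefore promote a compound that merely delays DNA replication.

For every treatment, permeabilised replicates will receive DNase (about 0.12 U/µl), RNases A and T1, or buffer for one hour at 37°C before staining. DAPI will confirm DNA removal, and comparisons will be stage-matched. No lead will be selected from the current intensities alone.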